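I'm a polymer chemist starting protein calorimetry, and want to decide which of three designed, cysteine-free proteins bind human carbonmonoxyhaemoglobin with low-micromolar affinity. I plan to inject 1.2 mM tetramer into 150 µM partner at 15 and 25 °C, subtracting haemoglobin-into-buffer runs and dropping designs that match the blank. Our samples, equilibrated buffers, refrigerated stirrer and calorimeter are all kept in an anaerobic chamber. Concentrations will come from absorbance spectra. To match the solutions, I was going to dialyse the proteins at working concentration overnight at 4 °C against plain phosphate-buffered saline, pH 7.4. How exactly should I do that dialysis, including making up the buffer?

For the heats to answer the question, the syringe must still contain carbonmonoxyhaemoglobin after a night in CO-free buffer. CO binding is reversible, so could dialysis strip it? At 1.2 mM tetramer there is 4.8 mM bound CO, while the affinity is so high that the free concentration is submicromolar. Only that tiny free pool crosses the membrane, and released CO should overwhelmingly rebind. I expect negligible loss overnight, without needing to saturate the buffer.

Oxidation is the next possibility, but everything stays anaerobic, so dithionite would add reactive products and background heat for little benefit. The partners have no cysteines to keep reduced. Some tetramer will dissociate on injection, but the blank should largely account for that. Could a real binder match the blank? A cell concentration of 150 µM is well above a low-micromolar dissociation constant, and the binding enthalpy is unlikely to vanish at both temperatures. Osmotic swelling may dilute the haemoglobin somewhat, which measuring concentrations afterwards covers. I am fairly confident that ordinary dialysis is suitable, so go ahead with plain PBS.

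For two litres, dissolve 16.0 g NaCl, 0.40 g KCl, 2.88 g anhydrous Na2HPO4 and 0.48 g KH2PO4 in about 1.8 litres of ultrapure water. Adjust to pH 7.4, make up to volume, filter, degas and equilibrate in the chamber, confirming the pH there. Load each protein into its own rinsed cassette with a cutoff well below its mass, typically 3.5 kDa. Stir them together in one covered litre at 4 °C for three hours, then in the second litre overnight, away from bright light.

Recover the proteins, spin out any particles and take the spectra for concentrations. Keep the final dialysate for every dilution, instrument rinse and haemoglobin-into-buffer run.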